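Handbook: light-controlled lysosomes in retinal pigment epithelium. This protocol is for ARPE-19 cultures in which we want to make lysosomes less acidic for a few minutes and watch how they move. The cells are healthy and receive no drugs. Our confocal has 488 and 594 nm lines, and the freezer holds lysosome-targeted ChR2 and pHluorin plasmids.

Drug-free cells have working V-ATPase, so ChR2 may acidify their lysosomes despite conducting protons. In HEK293T cells, it alkalinises only with the pump blocked.

1. Coexpress lysosomal NpHR3.0-mCherry and lysosomal pHluorin, because this chloride pump raises pH without inhibitors.
2. Stimulate at 594 nm and image with dim 488 nm light. Brightening over one to three minutes indicates rising pH.
3. Illuminate tag-and-reporter controls identically. They must stay flat to exclude light artefacts.
4. Confirm the direction before tracking movement, because the evidence comes from one other cell line.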